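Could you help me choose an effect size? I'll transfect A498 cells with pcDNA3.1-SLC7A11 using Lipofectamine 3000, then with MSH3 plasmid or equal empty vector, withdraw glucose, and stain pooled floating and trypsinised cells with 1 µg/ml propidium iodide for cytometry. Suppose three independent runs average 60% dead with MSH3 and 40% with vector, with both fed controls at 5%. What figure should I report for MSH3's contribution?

Start with what starvation adds in each arm: 55 percentage points with MSH3 and 35 with vector. The matching 5% fed controls argue against MSH3 simply being toxic.

I'd consider whether the second transfection leaves the arms with different SLC7A11 levels. Both get the same first transfection and the same subsequent DNA load. The roughly 3.4 kb MSH3 insert means equal masses give about 1.6 times as many empty plasmids, so promoter competition could differ a little, while making MSH3 protein would compete in the opposite direction. To explain your result, the net imbalance would have to raise starvation-induced death by more than half. That seems unlikely with the SLC7A11 plasmid already delivered, and any regulation of SLC7A11 by MSH3 itself would be part of its effect.

Saturation also looks minor. Deaths of 40% and 60% are well clear of floor and ceiling, propidium iodide at about 1.5 µM labels permeable cells within minutes while starvation kills over hours, and pooling retains the detached cells. Incomplete transfection does dilute the effect, so your figure describes the whole culture.

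Report that MSH3 overexpression increased glucose-withdrawal death by 20 percentage points over vector, calculated as (60 − 5) − (40 − 5), at your chosen time point. Give the four means and a 95% confidence interval from the three within-run differences. Rescaling to the 95% viable at baseline gives 21 points, which changes nothing important.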